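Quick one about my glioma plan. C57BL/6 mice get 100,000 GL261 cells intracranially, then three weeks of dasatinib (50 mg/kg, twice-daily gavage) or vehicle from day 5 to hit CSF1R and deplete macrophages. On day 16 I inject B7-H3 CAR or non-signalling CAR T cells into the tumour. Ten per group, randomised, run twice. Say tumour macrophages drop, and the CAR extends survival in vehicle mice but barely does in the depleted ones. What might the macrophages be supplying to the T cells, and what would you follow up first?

Possibly nothing, because dasatinib itself probably switches off your CAR T cells. It inhibits LCK at low nanomolar concentrations, reversibly blocking CAR signalling, killing and cytokine release. Your dosing runs to about day 26, covering the first ten days after injection. Limited brain penetration is little comfort, since enough drug to inhibit CSF1R in the tumour should also inhibit LCK. The non-signalling control cannot separate these explanations.

I would first repeat the experiment with a selective CSF1R inhibitor such as BLZ945, or stop dasatinib two days before injection and confirm that macrophages remain depleted. If the CAR still fails, then investigate macrophage support, such as CXCL9/10, IL-15 or costimulation.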